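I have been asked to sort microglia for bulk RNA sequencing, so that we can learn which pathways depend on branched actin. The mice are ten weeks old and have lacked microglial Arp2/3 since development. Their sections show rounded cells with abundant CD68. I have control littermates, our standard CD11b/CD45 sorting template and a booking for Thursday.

My gene list depends on which cells reach the tube. Despite looking reactive, these microglia can stay CD45-low while splitting into CD11b-high and markedly CD11b-low populations, so our template could discard the most altered cells.

I will gate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and inspect the whole CD11b range against a fluorescence-minus-one control. If the CD45-low band splits, I will sequence both populations separately and record low/(low + high) per mouse. The evidence comes from one model, so I will run a pilot stain before Thursday.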